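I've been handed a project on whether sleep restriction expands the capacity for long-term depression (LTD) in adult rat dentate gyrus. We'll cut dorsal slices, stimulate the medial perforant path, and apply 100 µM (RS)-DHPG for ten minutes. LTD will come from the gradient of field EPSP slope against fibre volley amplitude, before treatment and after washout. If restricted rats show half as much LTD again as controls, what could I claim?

The obvious objection is a change in the number of axons recruited, but measuring against the fibre volley takes care of that.

I'm less comfortable with using one inherited dose to say how far a system can go. Below the plateau, a bigger response can mean either that the limit has risen or that less drug is needed to approach the same limit. Where the curve is steep, a modest sideways shift makes a large difference.

I don't know where the dentate curve lies. Next door in CA1, though, 100 µM achieves only about half-maximal LTD, despite almost saturating receptor assays. The half-maximal concentrations there are roughly 120 µM in dorsal tissue and 70 µM in ventral tissue. With thin evidence and no known explanation, that is only grounds for suspicion here, but I could be calling heightened sensitivity an expanded capacity. All I could claim is more LTD at this concentration.

To say more, I need the top of both curves. Dorsal CA1 takes about 1 mM, so trying 200 µM would settle nothing. I'll assign slices from each group to vehicle, 10, 30, 100 or 300 µM, 1 mM or 3 mM, checking the pH and testing the high doses against combined mGlu1 and mGlu5 antagonists. Then I'll fit the maximum and EC50 for each group. If capacity has really grown, the restricted rats should remain ahead where both curves have flattened.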